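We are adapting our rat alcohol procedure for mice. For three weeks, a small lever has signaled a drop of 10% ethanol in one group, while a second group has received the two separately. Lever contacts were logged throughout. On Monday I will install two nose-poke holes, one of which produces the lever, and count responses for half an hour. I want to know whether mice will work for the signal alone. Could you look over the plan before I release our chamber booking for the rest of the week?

Keep the booking and run about four daily tests without ethanol. In rats, an ethanol cue's reinforcing effect can be missed initially, surfacing only in certain later sessions and only in sign-trackers, which engage the lever during training. Compare active minus inactive pokes between groups across days, and compare your sign-trackers with the remaining paired mice. Brief habituation cannot guarantee Monday's result, and exploration of new holes is an unproven explanation. This delay rests on one laboratory's work, while food cues elsewhere commonly succeed in one session without reported habituation, so check the timing in mice yourself.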